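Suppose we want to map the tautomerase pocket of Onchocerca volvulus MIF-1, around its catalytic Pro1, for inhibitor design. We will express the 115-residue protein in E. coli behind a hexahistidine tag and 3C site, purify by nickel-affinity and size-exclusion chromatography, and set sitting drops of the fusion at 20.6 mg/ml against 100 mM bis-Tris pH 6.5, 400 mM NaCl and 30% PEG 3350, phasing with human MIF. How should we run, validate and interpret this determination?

MIF tautomerases use the free secondary amine of N-terminal Pro1 as their catalytic base, buried in a pocket between subunits. An upstream tag ties that nitrogen into a peptide bond and can obstruct or distort the pocket. Even 3C cleavage leaves extra residues.

This fusion may reveal the fold and trimer, but its pocket would be unreliable for inhibitor design. We should move the tag to the C-terminus or omit it, letting E. coli remove the initiator methionine. We then confirm free Pro1 by intact mass and tautomerase activity, rescreen crystallisation, phase with human MIF, and check R-free, geometry and omit density around Pro1 before interpreting the site.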